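A quick look at the influenza polymerase mutant F363A suggests that binding RNA caps slows the enzyme's movement, since the mutant cannot bind them and moves faster. But it also loses contact with a host polymerase, which probably explains some of the speed. Another cap-binding mutant keeps that contact and moves normally.

Whenever a manipulation removes two functions, the one named on the label tends to be held responsible for everything.

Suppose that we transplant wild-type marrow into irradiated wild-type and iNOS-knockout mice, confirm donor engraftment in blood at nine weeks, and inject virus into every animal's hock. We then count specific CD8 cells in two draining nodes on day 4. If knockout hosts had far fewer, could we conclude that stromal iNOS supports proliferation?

The knockout host corresponds to the mutant, and lymphocyte trapping to the unnoticed host contact. Irradiated iNOS-deficient mice can fail to gather circulating cells into inflamed nodes, though the evidence is slim and the mechanism untested. Low counts could therefore reflect poor recruitment and conceal suppression. Intact knockouts swell normally, so their behaviour cannot vouch for the chimeras. Before drawing a conclusion:

1. Run both chimeras beside unirradiated mice of both genotypes, each with uninfected controls.
2. Divide infected by uninfected geometric mean cellularity within each group, and repeat for bystander lymphocytes.
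3. Compare swelling using the group-by-infection interaction on log counts, with confidence intervals.
4. Interpret specific counts as expansion only if trapping is comparable. If it fails, leave the stromal role open, since switching to frequencies will not repair the comparison.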